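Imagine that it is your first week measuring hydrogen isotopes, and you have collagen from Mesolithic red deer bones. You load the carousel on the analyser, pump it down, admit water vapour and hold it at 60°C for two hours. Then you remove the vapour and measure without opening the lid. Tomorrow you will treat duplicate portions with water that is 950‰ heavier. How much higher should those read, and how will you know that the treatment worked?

A quick prediction of 190‰ would make you reject a good run. It assumes the textbook 17–25% exchangeable hydrogen, which comes mostly from offline work and may include re-adsorbed moisture. Even halving that overshoots. With your online procedure, expect about 6%, roughly 5–10%, so the duplicates should read nearly 60‰ higher.

Divide each observed difference by 950α, where α is your stated fractionation factor, and use that fraction for that sample. If your standards behave, don't hunt for leaks. Laboratories do not all agree, however, so confirm the range on your own instrument.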